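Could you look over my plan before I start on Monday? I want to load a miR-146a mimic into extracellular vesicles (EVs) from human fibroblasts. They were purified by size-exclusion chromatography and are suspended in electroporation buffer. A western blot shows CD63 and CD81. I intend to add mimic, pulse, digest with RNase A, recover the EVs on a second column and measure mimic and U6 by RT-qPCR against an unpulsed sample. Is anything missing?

Adding mimic directly is the standard approach, and its weakness appears when EVs are held on antibody-coated beads. The beads adsorb RNA that partly survives cleanup and masks loading, so they need blocking with poly(A) carrier beforehand. Your EVs are column-purified and remain in suspension, with no capture beads entering the extraction. Go ahead as planned and leave carrier out, since it can lower measured loading in free EVs.

1. Divide one preparation into equal aliquots and give each the same amount of mimic. A reasonable starting concentration is 10 ng/µL.
2. Keep one aliquot unpulsed and electroporate the others with your usual short pulse. If you need to choose a field, compare 1 and 3 kV/cm, which require 200 and 600 V in a 0.2 cm cuvette. Make sure buffer alone does not arc.
3. Transfer every aliquot promptly into 5 mM EDTA to limit aggregation, and allow 45 minutes on ice.
4. Carry out your normal RNase A digestion and column recovery, handling the unpulsed control identically.
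5. Extract RNA and assay both targets, keeping storage the same throughout because freezing can reduce U6.
6. For each target, subtract the pulsed Ct from the unpulsed Ct to get ΔCt. Enrichment equals E_mimic^ΔCt_mimic divided by E_U6^ΔCt_U6, where E is the fold amplification in each cycle.

Pulsing can form RNase-resistant RNA aggregates even in free suspension, so reserve a portion for detergent plus nuclease. Cargo enclosed by a membrane should become digestible, whereas a persistent signal suggests some other protection.

The best field may differ between preparations, so let your own comparison decide. If enrichment rises with field and passes the detergent test, you can read it as loading in the ordinary way.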